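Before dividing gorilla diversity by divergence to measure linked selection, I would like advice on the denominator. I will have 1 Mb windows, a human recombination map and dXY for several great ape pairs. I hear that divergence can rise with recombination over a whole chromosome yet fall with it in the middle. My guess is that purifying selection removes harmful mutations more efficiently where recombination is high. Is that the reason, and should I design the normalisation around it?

Plan for the possible change of sign, but don't build in that explanation. More efficient purifying selection could lower substitution rates, though it has not been shown to cause this pattern. Highly recombining interior windows might instead mutate less or contain more constrained sequence.

The pattern itself does occur on one great ape chromosome, if not more. The dXY–recombination covariance is positive and increases with split time overall, whereas in the middle half it is negative and decreases. The ends recombine and diverge more, obscuring the interior. Your denominator could therefore push the ratio in opposite directions depending on the region analysed. The evidence is uneven from lab to lab, so establish what each of your chromosomes does.

1. Make two window sets, one containing everything and one covering the central 50% of the length. This matters most, since the full set cannot tell you the interior's sign.
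2. Within each set, subtract the means from dXY and recombination, multiply the deviations window by window, sum them, and divide by the window count minus one. Do this for every pair.
3. Fit these covariances against split time. Correlations are noisier for recently separated populations.
4. Bootstrap genomic blocks to put intervals on both slopes, sharing each resample among all pairs. Common windows and ancestry prevent the pairs from serving as replicates.
5. Move the boundary once or twice, still leaving out the ends.
6. Repeat with exon density. On the chromosome where recombination's trend flips, the exon covariance declines in both sets, more linearly in the interior.
7. Accept a reversal only if the interior interval remains entirely negative and the overall interval is entirely positive. An interval overlapping zero leaves the question open.

Trimming sacrifices half the windows and need not isolate selection. Report both slopes, then show gorilla diversity, divergence and their ratio separately for both window sets, with no correction based on the presumed cause.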